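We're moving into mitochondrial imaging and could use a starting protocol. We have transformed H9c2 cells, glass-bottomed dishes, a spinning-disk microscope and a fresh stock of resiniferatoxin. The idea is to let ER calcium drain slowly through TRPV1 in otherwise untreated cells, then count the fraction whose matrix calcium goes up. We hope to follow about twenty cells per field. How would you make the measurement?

You will be counting threshold crossings after a weak stimulus. When an input is being undone almost as quickly as it acts, responses crowd near baseline, and the number that cross the threshold depends heavily on the detector.

In your cells, SERCA will keep pumping leaked calcium back into the ER, probably leaving only a slight increase for the matrix. An insensitive probe would score real responders as silent, and could put your fraction at zero.

Use mito-R-GECO1. The ratiometric alternative, 4mtD3cpv, fails to show this rise even though it responds to ATP. Their Kd values, roughly 0.14 and 0.6 µM against a resting level near 0.1 µM, offer a likely explanation, although dynamic range may matter too.

Transfect two days ahead, and image through RFP filters every 5 seconds at room temperature, in calcium-free buffer with 1 mM EGTA. Be prepared to titrate resiniferatoxin to 10 µM, despite its reputation for nanomolar potency. Add it on the stage after a baseline and follow the next several minutes, because a 30-minute exposure lowers matrix calcium. End with 1 µM ionomycin to verify the sensor, and check separately that the matrix isn't alkalinizing, which also increases brightness. Then divide each cell's change by its background-subtracted baseline, and count those that exceed the variation in time-matched vehicle dishes.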